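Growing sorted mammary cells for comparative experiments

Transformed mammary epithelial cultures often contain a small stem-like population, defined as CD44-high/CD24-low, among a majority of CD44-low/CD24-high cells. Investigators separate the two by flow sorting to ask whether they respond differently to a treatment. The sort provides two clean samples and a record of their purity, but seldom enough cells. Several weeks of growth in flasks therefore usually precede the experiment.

A hurried comparison may credit stem-like cells with the response of a mixed culture. This happens when flasks are fed serum-free mammosphere medium on the assumption that it preserves stemness. In suspension it enriches mainly through selective survival. On plastic, it allows stem-like cells to yield epithelial CD44-low/CD24-high cells within 14 days, and the purified non-stem cells are lost.

Both phenotypes can instead persist for approximately a month as monolayers in complete medium. After sorting to better than 99.5% purity, culture each in DMEM:F12 (1:1) with 10% foetal calf serum, adding 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and 10 ng/mL EGF. Passage according to measured growth. Repeat the marker profile alongside parental cells each week and at treatment, and test a separate sample for secondary sphere formation.

Experience across laboratories is inconsistent, and serum has not been isolated as the cause of stability. Validate any new line or medium by following the viability, markers and morphology of both fractions for two weeks.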